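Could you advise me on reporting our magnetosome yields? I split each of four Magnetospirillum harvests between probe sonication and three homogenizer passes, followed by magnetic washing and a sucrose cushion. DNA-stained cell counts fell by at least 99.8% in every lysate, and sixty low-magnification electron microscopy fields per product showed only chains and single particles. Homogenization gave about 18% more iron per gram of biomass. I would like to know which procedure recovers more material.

Use total iron as your measure of magnetosome mass, and compare the procedures directly. Subtract the digestion blanks, confirm that the readings lie within your calibration range, and keep expressing them per gram of starting biomass. Calculate the homogenizer-to-sonicator ratio for each harvest, then report the geometric mean with a confidence interval based on the four log ratios. If the interval lies above one, you can conclude that homogenization recovered more.

Iron becomes misleading when an appreciable share of the bacteria stays intact. Such cells can travel through the washes and cushion with all their iron, only about 25–45% of which may be magnetite, and so flatter the weaker lysis method. Your counts and images show that disruption was essentially complete in both arms. With 0.2% unlysed, cells recovered as efficiently as particles, and just a quarter of their iron in magnetite, the estimated excess would be 0.002 / (0.25 × 0.998), or under 1%.

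That cannot account for an 18% difference. Go ahead with the measurements you have, without further processing.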